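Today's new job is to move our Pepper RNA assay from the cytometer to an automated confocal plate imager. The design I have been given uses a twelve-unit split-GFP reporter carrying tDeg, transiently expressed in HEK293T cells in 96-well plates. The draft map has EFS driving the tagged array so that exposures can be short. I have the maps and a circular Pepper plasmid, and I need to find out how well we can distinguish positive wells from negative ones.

Short exposures would be nice, but I should think about the negative wells. Changing the detector and the fluorescent unit leaves the off state dependent on degradation. If cells make the array faster than they remove it, that background is real fluorescence, and adjusting exposure will scale it along with the signal.

EFS worries me because it can apparently overload degradation in these very cells. For a four-copy reporter I would anticipate bright negatives and around twofold contrast, whereas UbC should reach around tenfold and the weaker miniCMV around sixfold. That is a lightly tested rule, and my design could have a different optimum.

My first plate will therefore hold all three promoters, each with and without Pepper, plus untransfected wells. I will keep aptamer expression, the complementary GFP fragment, imaging settings and readout time consistent. I will outline cells using a separate stain so that dark ones count. Then I will divide mean cell fluorescence with Pepper by the mean without, noting any autofluorescence subtraction. I will keep the highest ratio with almost dark negatives and usable positives, and only then shorten the exposure.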